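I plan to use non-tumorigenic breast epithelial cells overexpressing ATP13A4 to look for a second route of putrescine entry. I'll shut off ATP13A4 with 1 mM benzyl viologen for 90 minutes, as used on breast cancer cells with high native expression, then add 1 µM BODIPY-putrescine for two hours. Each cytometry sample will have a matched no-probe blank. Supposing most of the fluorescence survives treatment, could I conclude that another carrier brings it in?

Best answer: Many people would first suspect autofluorescence, but your matched blanks let you subtract that. The weak link is treating whatever survives an inhibitor as independent of your protein, when the inhibitor's effect was established in another cell type. A compound can slow a whole pathway without touching the protein of interest, and so do nothing where that protein is supplied by a different route.

That may be what happens here. Polyamines probably reach ATP13A4 through endocytosis, and benzyl viologen may interfere with an early step that varies among cells, though its target is unsettled. Your surviving signal would include the very activity you meant to remove, and you could spend months hunting a second carrier to explain the work of the first.

So no, you couldn't. Although benzyl viologen reduces native uptake in the cancer line, it leaves your overexpressers about as bright as vehicle does. To turn down their ATP13A4-driven uptake, give 10 µM MGBG, a spermidine analog that competes for transport, for 30 minutes before the probe. Keep the exposure short and include a viability stain. MGBG is not specific and may not block completely, so its leftover signal doesn't prove a second route either. Add parental cells and cells expressing inactive ATP13A4 D486N, treat all three lines with vehicle or MGBG, and measure how much of the gap between wild type and mutant closes.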